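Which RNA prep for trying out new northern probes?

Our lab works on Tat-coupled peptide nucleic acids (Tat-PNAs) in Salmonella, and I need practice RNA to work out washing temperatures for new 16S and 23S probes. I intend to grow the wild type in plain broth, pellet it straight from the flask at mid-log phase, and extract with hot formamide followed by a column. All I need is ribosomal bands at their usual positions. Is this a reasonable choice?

Yes. The trouble with hot formamide arises when Salmonella has been exposed to a Tat-PNA conjugate before extraction, in which case the 23S and 16S bands come out shifted. Your cells go directly from plain broth to the centrifuge and never meet a conjugate. For untreated cells like these, hot formamide works well and gives the normal rRNA pattern.

Make one batch with your usual formamide and column protocol, blot equal amounts in replicate lanes, and use those strips to choose a washing temperature for each probe.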